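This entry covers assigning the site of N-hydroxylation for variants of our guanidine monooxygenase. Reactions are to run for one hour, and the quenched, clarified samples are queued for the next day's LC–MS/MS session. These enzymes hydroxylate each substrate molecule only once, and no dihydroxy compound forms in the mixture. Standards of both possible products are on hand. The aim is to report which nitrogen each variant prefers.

Site assignments need extra care when a doubly hydroxylated product is present. In arginine oxygenase supernatants, that product fades away over a week at room temperature and very likely feeds the rising monohydroxy signal, which is why those samples are aged and remeasured. Our reactions contain no such product, so the ordinary procedure applies.

1. Add internal standard with the quench, so that later volume losses and instrument drift are corrected.

2. Process a mixture without enzyme alongside the variants, to reveal background oxidation or impurities in the substrate.

3. Inject both product standards and choose distinguishing fragments. The isomers have the same mass and may elute together.

4. Calibrate each isomer in quenched assay matrix, because equal amounts need not give equal signals.

5. Analyze three independent reactions per variant to estimate scatter, and subtract the background from each.

6. Divide each isomer's concentration by the sum of the two, so that variants of different activity can be compared. Treat both as direct enzyme products, and report the nitrogen with the larger share as the preferred site.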